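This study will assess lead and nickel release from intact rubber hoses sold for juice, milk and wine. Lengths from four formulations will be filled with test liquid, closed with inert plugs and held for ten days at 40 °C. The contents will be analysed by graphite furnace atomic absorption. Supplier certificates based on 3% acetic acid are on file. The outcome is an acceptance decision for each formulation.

Fill separate replicate lengths with 3% acetic acid and with 50% ethanol, and compare each element's higher concentration with its limit. Keep the area-to-volume ratio identical, and establish blanks and quantification limits for each liquid. Accept a formulation only when both metals pass on this basis.

The certificates cannot settle acceptance, because neither liquid is reliably the harsher one for rubber. Ethanol can extract far more nickel or lead, occasionally over a hundred times more lead, while other formulations lose more to acid. Record milk and wine uses as untested until ethanol measurements exist.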